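How can a bacterium inhabit a factory for years and be missing from its strain records? If typing demands DNA patterns from two enzymes, Listeria clones that resist one of them, possibly through methylation, are dropped every time. Further sampling under that rule repeats the omission.

Fly mutants can be lost just as consistently. Screening by the size of DNA around an excised transposon passes over lines that look normal but lack detectable protein, possibly because of a small, remote lesion. In each case, the criterion relies on something that certain true positives do not have.

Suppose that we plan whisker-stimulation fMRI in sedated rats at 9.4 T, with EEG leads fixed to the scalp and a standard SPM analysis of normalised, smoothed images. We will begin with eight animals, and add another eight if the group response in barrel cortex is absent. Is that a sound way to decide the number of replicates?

This decision assumes that absence reflects chance, but a fixed admission criterion produces omissions that repetition cannot cure. SPM's brightness requirement stands where the second enzyme or altered band stood, and dim barrel cortex would be the rejected positive. Here replication can even worsen matters: only voxels retained in every rat enter the group test, so extra animals can only preserve or enlarge a hole. Eight rats could be used for nothing.

In human scanning, EEG equipment, probably the cables, can darken cortex enough for the default mask to discard it untested. Whether these leads do so in rats needs checking. Before adding animals, overlay each mask and the group mask on the anatomy, and compare gaps with the mean images and lead route. If excluded cortex retains signal, multiply each rat's volumes by the grand mean image divided by its own mean, guarding against near-zero values. For dimming shared by all rats, lower the intensity threshold and use an explicit brain mask. Refit, and decide on replicates only once barrel cortex is covered and has usable signal.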